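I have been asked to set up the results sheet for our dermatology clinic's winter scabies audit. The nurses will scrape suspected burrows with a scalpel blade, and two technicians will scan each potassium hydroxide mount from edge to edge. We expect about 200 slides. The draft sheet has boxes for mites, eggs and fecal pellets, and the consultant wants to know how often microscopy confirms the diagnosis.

Where would a severed leg go on this sheet? Blades cut mites and hatching breaks shells, so a technician could scan everything and still dismiss the only evidence as debris. That might cost up to a third of our positives, though the figure is uncertain.

I'll add two boxes, taught with reference images: mite fragments (pieces with mouthparts, body pieces or lone legs) and eggshell fragments (V-shaped split shells, boat-shaped halves, slivers or scraps). Slivers and scraps get a second reading. Then I'll divide positive slides by slides examined, with and without the new boxes, to see what they add here.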